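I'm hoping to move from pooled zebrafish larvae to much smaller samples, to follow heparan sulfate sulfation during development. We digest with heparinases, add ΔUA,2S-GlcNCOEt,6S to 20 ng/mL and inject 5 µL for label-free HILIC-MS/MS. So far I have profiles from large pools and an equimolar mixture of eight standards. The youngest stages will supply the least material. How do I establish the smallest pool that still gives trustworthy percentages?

Most people would dilute the trisulfated standard until it vanished, assuming that the most fragile species sets the limit. That could leave you with pools that are too small. Your internal standard closely resembles ΔUA,2S-GlcNAc,6S and can contribute a fixed background to its signal, making the youngest animals appear enriched in it. This analyte may need around ten times more material than the others. The evidence for that size is thin and the mechanism is unsettled, so measure it on your system.

1. Before any concentrated standard, run solvent and replicate blanks containing internal standard alone. Extract the transitions for all eight disaccharides. This is the most informative step.

2. Repeat with 5, 10 and 20 ng/mL of internal standard. Background that grows with the spike comes from it.

3. Compare that peak with authentic ΔUA,2S-GlcNAc,6S. Matching retention and fragment ratios suggest an impurity, which higher resolution cannot remove. Try less spike, another lot or another standard. If the peak instead follows the internal standard's retention, adjust the isolation window, fragments or gradient.

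4. Adopt the lowest spike that gives precise areas, at the same final concentration in samples and calibrants.

5. Calculate R as summed analyte fragment area divided by internal standard area. Fit R against amount, including several levels from 0.025 to 0.25 pmol. Look for a positive intercept or plateau before subtracting blanks.

6. With s as the standard deviation of R in spiked blanks, estimate the detection limit as 3.3s/slope and the quantification limit as 10s/slope. Confirm both with replicate low standards.

7. Dilute a larval digest while holding the spike constant. A share that climbs as input falls suggests background.

Choose a pool size that keeps every disaccharide you need above its quantification limit, and report anything indistinguishable from the spiked blank as not detected. If those blanks are clean, turn to sulfate loss, adducts, adsorption and matrix suppression.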